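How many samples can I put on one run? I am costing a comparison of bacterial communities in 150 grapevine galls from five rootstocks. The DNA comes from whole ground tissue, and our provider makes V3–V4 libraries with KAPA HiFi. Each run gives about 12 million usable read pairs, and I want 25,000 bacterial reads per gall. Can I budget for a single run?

The usual calculation divides run output by target depth, but that treats every read as bacterial. With standard primers, the great majority will come from chloroplasts and mitochondria.

Fix the PCR before fixing the budget. Align the reverse primer to both host organelle genes, and place its 3′ end where bacteria agree and chloroplast differs. Crucially, have the final two bases joined by a phosphorothioate bond. KAPA HiFi proofreads, so it is likely to trim an unprotected mismatch and copy chloroplast again. Non-proofreading Taq is the alternative.

Labs have not all seen the same behaviour, so pilot the old and new primers on several extracts, counting bacterial, chloroplast and mitochondrial reads separately. Only if chloroplast is nearly gone is 30–90% bacterial a reasonable working range, with mitochondria supplying most of the balance.

Then use N = R × f / (D × s), where R is usable pairs, f is the lowest pilot bacterial fraction, D is target depth and s is a pooling margin. Provisionally, 12,000,000 × 0.3 / (25,000 × 1.5) gives 96 samples, so budget for two runs.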